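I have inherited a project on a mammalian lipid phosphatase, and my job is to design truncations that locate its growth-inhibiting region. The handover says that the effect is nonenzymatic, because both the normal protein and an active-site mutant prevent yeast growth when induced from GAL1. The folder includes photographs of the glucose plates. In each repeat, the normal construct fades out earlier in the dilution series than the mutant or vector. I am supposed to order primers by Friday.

Before designing anything, I need to know whether there is a nonenzymatic effect to map. Two empty galactose rows cannot tell me, since a huge amount of barely active enzyme might stop growth too. Meanwhile, a pipetting error would hardly follow the same construct through every repeat. Glucose probably allows a little expression, and at that level inhibition appears to need the active site. Truncations scored on galactose might simply rediscover the catalytic domain.

I will keep fresh, independent transformants on selective glucose, match them at an OD600 of 1.0, and spot fivefold dilutions on both sugars beside the vector. I will read glucose first. If only wild type is inhibited there, and a brief induction confirms that the mutant protein is made, I will correct the handover.

Then I will add a second active-site substitution. Growth returning on galactose at comparable protein levels would implicate leftover activity. If inhibition persists, a noncatalytic effect of overexpression remains possible and may deserve mapping. The truncation primers can wait for that answer.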